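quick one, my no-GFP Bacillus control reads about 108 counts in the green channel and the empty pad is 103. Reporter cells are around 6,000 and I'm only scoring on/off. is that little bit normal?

Yes, that's normal. Bacillus cells have a little natural green fluorescence, mostly from flavins, which easily accounts for five counts above the pad. Most of the 103 is probably the camera's built-in offset, which is often set near 100.

After subtracting the pad, your control is about 5 and your reporter cells are about 5,900, so you have roughly a thousandfold separation and need no correction for on/off scoring.

Set one cutoff comfortably clear of the control, say 500 raw counts, and keep the exposure and illumination the same between samples. If an off cell touches a very bright one, score it from its centre, since a little light spills over from the neighbour.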